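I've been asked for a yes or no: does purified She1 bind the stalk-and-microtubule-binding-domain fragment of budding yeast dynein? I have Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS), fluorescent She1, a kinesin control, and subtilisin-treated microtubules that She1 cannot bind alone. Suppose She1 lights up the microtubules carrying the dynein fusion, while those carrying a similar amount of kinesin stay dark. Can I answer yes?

Those boundaries deserve a moment's thought. Starting at 3015 puts the yeast stalk helices in the weak-binding 89:82 register, even if the tube says 85:82. The real 85:82 fragment starts four residues later. My fusion binds microtubules about ninefold more weakly than Dyn1 3097–3220 grafted onto SRS's own coiled coil, and it recruits less She1 even at equal occupancy.

When would that hurt me? It would if I were interpreting an absent signal, or describing the strong-binding state. Then I'd want the graft or, to keep the native stalk, 3019–3309 cross-linked through K3077C/A3250C with no reducing agent.

But I only need to know whether binding occurs, and the signal I'm supposing is positive. She1 can't reach these microtubules by itself, and the kinesin control shows that merely coating them with a motor won't bring it there. A construct that under-reports an interaction doesn't undo a controlled positive.

So there's nothing to reclone. I'll use the fusion I have and, given that pattern, report that She1 binds the fragment.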